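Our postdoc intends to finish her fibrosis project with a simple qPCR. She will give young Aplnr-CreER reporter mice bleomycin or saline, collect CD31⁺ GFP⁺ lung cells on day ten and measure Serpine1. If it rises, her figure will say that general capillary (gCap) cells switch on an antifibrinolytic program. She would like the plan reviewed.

The caption claims too much. This driver labels mostly gCap cells, but about 4% of labeled cells in lung sections lie in arteries and veins, and strong induction there could explain a rise. Those cells share capillary markers, so checking Gpihbp1 will not establish purity. She should call the sample gCap-enriched Aplnr-lineage endothelium and try CD157⁻ and Kit-high gates, validating their purity and yield. She should also locate Serpine1 in age- and treatment-matched reporter sections, identifying vessels by anatomy, Slc6a2 and αSMA, and write her caption about whichever vessels show the increase.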